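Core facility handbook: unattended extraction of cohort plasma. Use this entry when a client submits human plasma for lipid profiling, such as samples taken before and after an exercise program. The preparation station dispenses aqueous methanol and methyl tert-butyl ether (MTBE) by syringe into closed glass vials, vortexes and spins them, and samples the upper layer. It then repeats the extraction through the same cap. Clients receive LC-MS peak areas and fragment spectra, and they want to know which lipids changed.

Most people reach first for PTFE/silicone septa, expecting an inert surface and a seal that recovers. After several needle strokes, however, the surface is torn, and agitated MTBE draws polysiloxanes out of the backing. These can dampen lipid signals and divert fragmentation scans.

1. Load the caps with single-layer PTFE discs. Solvent reaches every layer of a pierced closure, and leaving out the elastomer should make polysiloxane peaks upward of a hundred times weaker.
2. Select the style 5 needle, which is conical with a side opening. A blunt needle may cut out pieces that block the syringe or fall into samples.
3. Spike in labeled standards beforehand, cool waiting vials to about 4°C, and avoid delays. The discs do not reseal, so evaporation must be limited.
4. Give blanks the complete piercing and vortexing program, then search for ions repeating every 74.019 Da. The improvement is not established for every supplier or puncture count.
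5. Examine vials for leakage and debris, and weigh pierced ones over the longest queue time. This shows whether your schedule loses too much solvent.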